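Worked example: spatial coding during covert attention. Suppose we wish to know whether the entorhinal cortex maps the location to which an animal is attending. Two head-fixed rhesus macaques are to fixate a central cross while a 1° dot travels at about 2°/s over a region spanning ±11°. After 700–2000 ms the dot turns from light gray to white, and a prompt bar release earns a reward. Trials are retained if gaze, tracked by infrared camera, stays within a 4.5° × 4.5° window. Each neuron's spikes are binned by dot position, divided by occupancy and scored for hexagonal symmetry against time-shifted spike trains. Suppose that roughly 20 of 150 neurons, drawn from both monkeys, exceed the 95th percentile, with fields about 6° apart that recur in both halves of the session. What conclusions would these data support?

Chance alone would pass about 7.5 of 150 neurons, with a standard deviation near 2.7. Twenty is well beyond that, and fields recurring in both halves argue against drift or bursts.

Small eye movements following the dot could conceivably make gaze tuning resemble attention tuning. However, the dot spans 22° and gaze at most 4.5°, so proportional following has a gain of 0.2 at most, and probably nearer 0.05 in trained animals. Fields 6° apart would then require a gaze grid with spacing of roughly 0.3–1.2°, implausibly fine for entorhinal cortex. A gaze grid with spacing of several degrees would complete barely one cycle inside the window and could not generate the repeated fields. Neural delay is also negligible, since roughly 100–200 ms at 2°/s displaces fields by only 0.2–0.4°.

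The data would support a grid-like representation of the covertly attended dot's location in a minority of entorhinal neurons, without requiring gaze to visit those locations. The excess over chance is about a dozen cells, so not every qualifying neuron is secure. Showing additionally that the map disappears when the dot is ignored would require an unattended-dot condition.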